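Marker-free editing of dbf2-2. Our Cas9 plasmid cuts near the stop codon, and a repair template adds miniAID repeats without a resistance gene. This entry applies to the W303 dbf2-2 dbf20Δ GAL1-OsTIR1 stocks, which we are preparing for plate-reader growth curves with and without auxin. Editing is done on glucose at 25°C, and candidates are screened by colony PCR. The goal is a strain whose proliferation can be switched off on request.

1. Start with a sequence-verified CDC14-TAB6-1 derivative. However efficiently Cas9 edits, C-terminal miniAID kills the ordinary stock without auxin or galactose. This dominant allele rescues it by loosening Cdc14's nucleolar tether, downstream of Dbf2.
2. Use the triple-repeat template. One repeat is also lethal without the bypass, whereas three with the bypass give good growth that induction can still stop.
3. Sequence the fusion and the dbf2-2 mutations. Repair may escape tagging or alter the allele.
4. Spot clones and parent at 30°C on YPD and on 2% raffinose, 1% galactose with and without 0.1–0.25 mM auxin. Edited cells should fail only with both inducers. This check matters because the rescue is established for kanMX-marked fusions.
5. Freeze independent clones and note whether wild-type CDC14 remains, so others can reproduce the genotype.
6. Give control wells the bypass and matching conditions, since altered Cdc14 has effects of its own.
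7. Accompany curves with western blots and checks of budding, DNA content and lysis. Optical density proves neither depletion nor uniform arrest.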